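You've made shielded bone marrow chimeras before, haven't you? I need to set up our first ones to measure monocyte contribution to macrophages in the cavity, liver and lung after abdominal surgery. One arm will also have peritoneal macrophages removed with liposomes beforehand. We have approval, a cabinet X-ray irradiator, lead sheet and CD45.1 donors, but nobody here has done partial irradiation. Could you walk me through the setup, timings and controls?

As an AI, I haven't, but I'd expose only the hind legs, shielding the abdomen, chest and head. Anaesthetise with ketamine/xylazine and give about 9.5 Gy, first confirming by dosimetry that your lead (typically 3 to 6 mm) blocks at least 95%.

Inject 5 to 10 million CD45.1 marrow cells intravenously within 24 hours. Wait eight weeks and check blood, expecting partial chimerism. Divide each macrophage population's donor fraction by that mouse's Ly6C-high blood monocyte donor fraction.

Include unoperated, sham and PBS liposome controls, plus clodronate without surgery, because depletion itself drives replacement. Even 0.0625 mg i.p., enough to empty the cavity, removes most Kupffer cells and probably some omental macrophages. Gate Kupffer cells as F4/80-high, CD11b-intermediate without requiring TIM4, which replacements initially lack.

Give liposomes a week before surgery and harvest on surgery day for a baseline, then around days 3 and 14. Kupffer cells and alveolar macrophages in untreated chimeras should remain almost entirely host; otherwise, check shield placement.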